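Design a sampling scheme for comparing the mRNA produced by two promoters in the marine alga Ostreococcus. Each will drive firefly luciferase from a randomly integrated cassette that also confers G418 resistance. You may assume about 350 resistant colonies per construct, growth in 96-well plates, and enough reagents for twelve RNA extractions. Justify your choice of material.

Model answer: Having far more candidates than extractions invites pooling, yet nothing shows how many candidates are active. An average dominated by zeros may barely exceed the blank, and two such averages can match even when their active members differ greatly.

Resistant but dark clones would be the zeros, making the promoters appear equivalent. This probably underlies the flat RT-qPCR results possible with Chlamydomonas pools. Even there, support is thin and laboratories' results diverge, so the risk in Ostreococcus must be checked.

I would therefore read luminescence from 160 random clones per promoter, corrected for parental background and cell density. If most of both sets express, pooling is reasonable. If few do, I would retest the five brightest per promoter and extract each separately, keeping two extractions for parental controls. I would report mRNA as a comparison of the best expressers, together with each promoter's frequency of expression.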